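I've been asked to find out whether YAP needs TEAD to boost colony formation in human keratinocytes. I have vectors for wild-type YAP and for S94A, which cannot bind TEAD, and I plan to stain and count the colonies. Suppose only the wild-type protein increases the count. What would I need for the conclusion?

That would tell me only that the mutated region matters. In MCF-10A mammary cells, S94A also associates less with serum response factor and induces no mammospheres, yet removing TEAD increases them under wild-type YAP. That mismatch isn't established for keratinocytes, so I need a direct test here.

I'll compare TEAD1/3/4 shRNA with control shRNA, each with and without wild-type YAP, and verify that CYR61 and ANKRD1 drop. Should YAP keep adding colonies above the matching baseline, I won't credit TEAD on the mutant's evidence.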